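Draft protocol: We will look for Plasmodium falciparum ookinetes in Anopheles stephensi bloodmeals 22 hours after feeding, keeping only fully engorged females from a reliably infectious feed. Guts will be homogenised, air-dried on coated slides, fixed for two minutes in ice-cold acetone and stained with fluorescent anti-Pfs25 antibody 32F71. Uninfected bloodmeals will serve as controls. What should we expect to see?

Comments: Mosquitoes that never fed are the obvious worry, but selecting engorged females disposes of it.

You are also treating a target before detecting it through a single site, which can make it vanish if the treatment alters that site. Clone 32F71 apparently misses paraformaldehyde-fixed ookinetes, probably for this reason, leaving infected guts as blank as controls. That requires a damaging fixative, however, and yours is acetone, which preserves this antibody's binding.

Expect fluorescent, elongated ookinetes, along with rounder forms that have not matured. Proceed as drafted:

1. Air-dry the homogenate and give it the two minutes in ice-cold acetone.
2. Stain with 32F71 and score ookinetes by outline, judging background from the uninfected slides.
3. Report them as bloodmeal counts, since homogenising removes all information about position.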